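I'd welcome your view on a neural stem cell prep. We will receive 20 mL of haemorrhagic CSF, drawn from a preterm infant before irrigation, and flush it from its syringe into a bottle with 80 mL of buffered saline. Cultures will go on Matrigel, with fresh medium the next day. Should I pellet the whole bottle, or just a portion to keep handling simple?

The blood needn't worry you, since these cultures establish among red cells with the early medium change you have planned.

A sample that is mostly wash solution does call for thought. Rinsing an already drained space can recover a different mixture of cells, and surgical lavage gives much less CD133-rich cultures, probably because the shed stem cells leave in the first draw. But that requires fluid to pass through the ventricles afterwards. Your saline passes only through a syringe, so every cell in the bottle belongs to the first draw.

Pellet all of it at 370 × g for 10 minutes, combine the pellets in stem cell medium, and plate. Taking a portion would simply throw good cells away.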